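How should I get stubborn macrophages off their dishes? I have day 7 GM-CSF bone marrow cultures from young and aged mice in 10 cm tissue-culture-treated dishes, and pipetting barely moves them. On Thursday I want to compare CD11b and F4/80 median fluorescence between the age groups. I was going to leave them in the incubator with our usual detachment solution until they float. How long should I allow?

Most people use Accutase at 37°C and wait, but that can reduce the CD11b signal you want to measure, and you can still expect to scrape about half the cells. Young and aged cells need not lose equal signal, either.

Keep the dishes on the bench and go by a timer:

1. Rinse with PBS lacking calcium and magnesium.
2. Give each dish 4 mL of room-temperature Accutase for ten minutes. Stop then, even if plenty of cells are stuck.
3. Pipette the loose cells into cold medium containing 10% serum.
4. Scrape the rest gently into cold PBS and combine.
5. Spin at 300 × g for ten minutes, wash, and stain with your antibodies and a viability dye.

This advice rests on little replication, so include spare dishes scraped after 15 minutes in EDTA on ice. If live Accutase-harvested cells are dimmer beyond replicate scatter, shorten the digestion or switch to EDTA. Compare viability and subsets too, since EDTA harvesting can kill roughly a third. Even bench-temperature Accutase can shift F4/80, and trypsin markedly reduces it.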